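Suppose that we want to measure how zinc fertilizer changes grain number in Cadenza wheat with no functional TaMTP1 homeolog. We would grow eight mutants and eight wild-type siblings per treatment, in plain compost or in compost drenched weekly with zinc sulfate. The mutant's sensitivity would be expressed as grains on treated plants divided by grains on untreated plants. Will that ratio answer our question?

The ratio needs untreated plants that set grain. Plain compost, however, supplies enough zinc to sterilize both anthers and carpels in Cadenza triple knockouts, so you would divide zero by zero. Soil with half the zinc also yields no selfed seed.

The denominator must therefore come from conditions that restore normal seed set. Wash the seedlings' roots, plant both genotypes in equal volumes of sand and perlite, and supply full nutrient solution with 0.005 µM ZnSO₄ three times weekly until maturity. Make that your control, and add zinc from there.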